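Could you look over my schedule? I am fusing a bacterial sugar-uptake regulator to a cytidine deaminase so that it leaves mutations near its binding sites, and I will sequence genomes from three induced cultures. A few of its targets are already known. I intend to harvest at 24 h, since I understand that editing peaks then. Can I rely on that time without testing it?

For LasR–AIDΔ induced from a plasmid in LB-grown Pseudomonas aeruginosa lacking uracil-DNA glycosylase, yes: editing peaks near 24 h, and longer induction with passaging lowers it. Your regulator may behave differently, so treat 24 h as a starting point.

Save pellets from your three independent cultures at 12, 24, 36 and 48 h. Sanger-sequence bulk PCR products from two or three known targets that show editing. If editing drops by more than the replicate scatter, submit the peak pellets. If it climbs or flattens, submit the earliest pellets with maximal editing.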